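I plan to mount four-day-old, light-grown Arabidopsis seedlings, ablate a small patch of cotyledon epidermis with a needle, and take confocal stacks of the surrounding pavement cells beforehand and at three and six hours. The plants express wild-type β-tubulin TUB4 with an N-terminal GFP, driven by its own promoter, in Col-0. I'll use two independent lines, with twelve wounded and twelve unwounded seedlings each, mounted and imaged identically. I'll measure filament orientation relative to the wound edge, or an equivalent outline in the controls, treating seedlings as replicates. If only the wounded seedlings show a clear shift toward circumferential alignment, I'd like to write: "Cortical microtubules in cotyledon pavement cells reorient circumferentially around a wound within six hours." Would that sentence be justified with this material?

The microscope records GFP fluorescence, and the analysis extracts the direction of fluorescent filaments. The sentence holds if those filaments are cortical microtubules, their orientation really changes, and the wound is responsible.

Tagged β-tubulin pairs with α-tubulin and is incorporated along microtubules, while the unincorporated pool gives a diffuse glow. Filaments at the cell cortex can therefore be read as microtubules. Damaged walls can autofluoresce and form a ring, but that signal follows the wound and cell outlines and would not resemble filament arrays across the faces of intact neighbours. Weak expression or bleaching could hide real arrays, but this would obscure a response, whereas the sentence is to be written only if a clear shift is seen.

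The next possibility is that the reporter creates the behaviour. Tagged tubulin can alter microtubule dynamics or array handedness. Here, however, the tubulin sequence is wild type, the native promoter limits the risk of overexpression, and two independent lines guard against an insertion effect. The particular concern with N-terminal tags, interference with the surface that stimulates GTP hydrolysis, applies to α-tubulin. Any constitutive bias would also be present before wounding and in controls, and would have no reason to centre on a needle mark.

Mounting pressure, laser exposure and six hours of growth can all reorganize arrays, but identically handled unwounded seedlings share these influences. Cell shape could produce apparent alignment around an arbitrary outline, which the initial stacks and control outlines account for. Local collapse could tilt neighbouring surfaces, although even a 20° tilt shortens one projected axis by only 6% and changes angles by under 2°, too little to mimic a clear reorientation. Treating seedlings as replicates avoids inflating the evidence with many cells from one wound.

Finally, the wording matches the measurement. Stacks before wounding and at three and six hours establish a change within six hours. The sentence does not attribute that change to mechanical stress or claim that individual microtubules rotate, so neither needs to be demonstrated.

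If the clear shift appears in the wounded seedlings of both lines and not in their controls, the sentence is justified as written, and the experiment can proceed with this material.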